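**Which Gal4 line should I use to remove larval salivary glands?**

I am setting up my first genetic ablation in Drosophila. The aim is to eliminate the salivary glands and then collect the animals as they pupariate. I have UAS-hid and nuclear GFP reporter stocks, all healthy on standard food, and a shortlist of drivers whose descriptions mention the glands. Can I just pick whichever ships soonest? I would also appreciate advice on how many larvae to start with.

**Best answer**

The driver is your most important choice. Although described as gland-specific, AB1, C147, T155 and 34B give no surviving larvae with UAS-hid, and bigger crosses are unlikely to help. They probably express in something essential too, because glandless larvae can pupariate on soft food.

Use GawB-derived hsp70-Gal4 and leave out the heat shock. It is constitutively active in the glands in all three instars, possibly through a cryptic enhancer in the vector.

1. Check that the line really derives from GawB, as other heat-shock constructs may differ. A third-chromosome insertion is known to work.
2. Cross it to UAS-nuclear-GFP. At your rearing temperature, only the glands should fluoresce in each instar.
3. Cross the driver to flies carrying both UAS-hid and UAS-nuclear-GFP.
4. Maintain 25°C from egg laying to pupariation. Stay below 30°C even during handling, because heat stress can induce Gal4 throughout the animal. Expression remains gland-specific at 29°C, but with little margin.
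5. Mix fresh paste from roughly equal parts dry yeast and water, and keep it moist. The glands are thought to lubricate food.
6. Confirm that the hid larvae live and have no detectable glands, while reporter-only controls have obvious ones. Green nuclei elsewhere signal unwanted induction.
7. Run a pilot to measure p, the fraction of hatchlings that pupariate. For N puparia, start with at least N/p hatchlings, substituting the lower confidence limit for p.

Do run that pilot, because the evidence is qualitative. Survival rates, developmental delay and the timing of gland loss are unestablished, and survival cannot exclude expression in dispensable tissues.

This approach rules out heat shocks and Gal80ts shifts at 30°C or above. Whether Gal80ts rescues the lethal drivers is untested. Screen any alternative line in the same way, and replace it if every larva dies.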